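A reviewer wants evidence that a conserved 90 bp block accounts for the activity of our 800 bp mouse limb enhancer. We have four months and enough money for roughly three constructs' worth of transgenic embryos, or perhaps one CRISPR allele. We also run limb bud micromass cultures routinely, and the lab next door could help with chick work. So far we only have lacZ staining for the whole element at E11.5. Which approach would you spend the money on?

I'd spend it on three transgenic constructs: the intact 800 bp, the same element without the 90 bp block, and the block alone. These test necessity within the element and sufficiency in isolation. To account for the activity, the block should match the whole element's pattern and strength.

Keep the promoter and lacZ reporter identical and score founder embryos at E11.5, avoiding any breeding. Use targeted integration at H11 if your facility offers it, since it reduces position effects. With random integration, aim for eight to ten transgenic embryos per construct. Genotype them all, stain them identically, and report how many show expression in the limb and elsewhere.

Book the injections now and use the first few weeks to test luciferase versions in micromass, including a scrambled block to control for spacing and a three-copy version. If only the multimer works, consider it for the third construct, though it supports a weaker claim of sufficiency. If you want to call the flanks dispensable, also test an 800 bp version with them scrambled, since a block that works alone may be silent between altered flanks. Micromass loses spatial information and favors cartilage, so chick limb electroporation is the better pilot if your enhancer is regionally restricted or inactive in culture.

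I'd choose CRISPR only if the reviewer explicitly wants a requirement for endogenous gene expression. Four months is tight, and redundant enhancers could mask the deletion. If the block proves necessary but gives weaker, broader or no staining alone, that is still a good result, and you can change the wording to "is required for."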